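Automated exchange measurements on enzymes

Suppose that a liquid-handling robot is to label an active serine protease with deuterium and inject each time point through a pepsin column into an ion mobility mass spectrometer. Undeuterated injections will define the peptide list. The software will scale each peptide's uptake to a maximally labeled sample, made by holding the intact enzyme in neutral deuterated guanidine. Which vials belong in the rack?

Allot two vials to the maximally labeled sample. One receives an active-site inhibitor, added before the guanidine on a first attempt, and the other receives solvent alone. Deuterate, quench and inject them identically, then compare each peptide list with the undeuterated one.

A lone vial is risky because the software cannot scale a peptide that the control lacks. In near-neutral 6 M guanidine, human prolyl oligopeptidase loses particular peptides containing proline and alanine. This has received only brief mention, and its cause, extent and relevance to other proteases are unsettled. The comparison shows whether the enzyme in the rack is affected and whether inhibition helps.

The solvent vial has a second purpose. Labeling prolyl oligopeptidase with a covalent inhibitor bound leaves its catalytic peptide undetected, which could also happen in denaturant.

Assign the solvent vial as the standard if it retains everything. If it does not, assign any rescued peptides to the inhibited vial, keeping the catalytic peptide with the solvent vial where detected. For peptides in neither, check inhibition and preparation, and export their uptake unscaled.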